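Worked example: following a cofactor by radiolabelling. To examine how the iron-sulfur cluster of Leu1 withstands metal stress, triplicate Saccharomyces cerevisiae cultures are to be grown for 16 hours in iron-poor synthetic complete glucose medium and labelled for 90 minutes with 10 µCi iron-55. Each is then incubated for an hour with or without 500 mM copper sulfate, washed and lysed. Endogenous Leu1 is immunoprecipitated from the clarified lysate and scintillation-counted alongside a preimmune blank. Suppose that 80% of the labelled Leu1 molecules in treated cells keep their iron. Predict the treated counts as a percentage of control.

The counter responds to iron-55 on the beads, which depends on how much labelled Leu1 was made, how much kept its iron, and how much was recovered in soluble form. Counts will be 80% of control only if labelling and recovery are equal in both samples.

Recovery is the main difficulty. Copper sulfate at 500 mM is about 125 g/l of the pentahydrate, acidic, and roughly a hundred times or more the concentration that inhibits yeast growth in synthetic medium. An hour should kill and permeabilise most cells, exposing their proteins to enough copper to denature and aggregate them. Washing will not reverse that. Aggregated Leu1 will be discarded when you clarify the lysate, whether or not it holds iron. Losing just a fifth of the protein would match the entire effect you want to measure, and much greater loss is likely. The preimmune blank cannot reveal this, and you would see low counts even if every cluster survived.

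There is also no stated washout or chase before treatment. Controls can therefore keep incorporating label for 150 minutes, while poisoned cells stop near 90. If incorporation were roughly linear, that alone would turn 80% into about 50%. Residual copper could quench the weak iron-55 signal, but this should be minor after washing both cells and beads.

I would predict counts far below 80%, probably near the preimmune blank, although the exact figure cannot be calculated. As an illustration, 10% recovery would give 8% of control after blank subtraction, or about 5% with continued control labelling. Check whether 500 µM was intended, choose a dose that preserves viability, and remove or chase the label before adding copper. Then immunoblot Leu1 in the total lysate, pellet, supernatant and immunoprecipitate, and normalise counts to recovered Leu1 before interpreting a decrease as cluster loss.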